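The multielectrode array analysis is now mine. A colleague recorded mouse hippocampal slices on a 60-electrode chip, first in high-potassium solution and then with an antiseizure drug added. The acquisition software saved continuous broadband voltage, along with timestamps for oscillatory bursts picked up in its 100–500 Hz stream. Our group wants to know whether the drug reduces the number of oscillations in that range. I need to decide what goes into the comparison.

Those timestamps only tell me that some energy got through the filter. Suppose the drug slows bursts from 120 to 85 Hz. Being short, they are spectrally wide and could still register, so I might wrongly report no effect.

Each frequency therefore has to come from the broadband voltage. I'll make a time-frequency map around every timestamp and find the peak at the burst's strongest moment, looking down to roughly 60 Hz while watching for mains hum. For both conditions, I'll keep separate totals for bursts peaking inside and outside 100–500 Hz.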